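Dear colleague,

A cell biologist would naturally suppose that cells which tolerate a large dose of plant extract will tolerate a small one. But an ethanol extract can seem to leave intestinal cells intact at the top of a dilution series and make them leaky further down. Possibly its harmful components come out of solution when concentrated.

Microbiologists can be caught out too. An oily peptide placed in a well in agar may stop the surrounding bacteria at a small dose and leave no clear zone at a large one. Nobody knows why. With either material, choosing a generous amount to be sure of seeing an effect can conceal it.

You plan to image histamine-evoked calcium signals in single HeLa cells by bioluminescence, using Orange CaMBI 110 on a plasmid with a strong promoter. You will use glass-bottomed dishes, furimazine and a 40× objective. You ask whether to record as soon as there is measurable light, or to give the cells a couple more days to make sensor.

Those extra days are your generous dose, with the cells doing the dispensing. The resemblance is only one of pattern, but it suggests that waiting could cost you signal, and lead you to call cells insensitive to histamine when their sensor has failed.

There is a particular reason to take this seriously. Overexpressed Orange CaMBI 110 forms puncta in HeLa cells as well as neurons, possibly because sensor molecules cross-link. Punctate cells look convincingly fluorescent, yet produce little bioluminescence and no response. In neurons given high-dose AAV, day 4 appears usable and day 5 too late, but you cannot borrow those days for a plasmid.

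I would take your first option. Look at high magnification daily, starting the day after transfection, and count the cells with puncta. Record once fluorescence is diffuse and a sister dish brightens on stimulation. If puncta arrive first, start afresh and try less DNA. Decide which cells to exclude from their appearance alone, before seeing responses, and include that fraction in your report.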